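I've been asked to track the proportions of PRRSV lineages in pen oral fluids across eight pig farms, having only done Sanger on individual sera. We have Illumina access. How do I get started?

Start with ORF5 amplicon sequencing, since lineages are defined on it and your Sanger data remain comparable.

1. Hang cotton ropes for 30 minutes in about six pens per farm, monthly. Chill promptly, clarify and store at −80°C.

2. Screen by RT-qPCR and sequence samples below roughly Ct 30, since weaker ones give unreliable proportions.

3. Amplify in duplicate using two overlapping amplicons of about 400 bp, checking primers against your farms' sequences.

4. Run 2×300 reads, aiming for 50,000 pairs per sample, with blanks and a known mixture.

5. Resolve variants with DADA2 and classify them against lineage references and the farms' live vaccine strains.

Pilot one farm first, and treat shares below 5% cautiously. If oral fluids are too weak, use pooled sera, or processing fluids in breeding herds.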